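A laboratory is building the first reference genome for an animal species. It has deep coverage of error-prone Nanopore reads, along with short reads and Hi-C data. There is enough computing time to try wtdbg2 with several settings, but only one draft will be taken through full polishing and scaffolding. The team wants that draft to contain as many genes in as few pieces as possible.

Assemble once with ordinary k-mers (`-x ont -p 0 -k 17`) and once with homopolymer-compressed k-mers (`-x ont -p 19 -k 0`), and merge the results if they complement each other.

**1. Why not simply keep the higher scorer?**
Each seed type probably finds overlaps that the other misses. The losing run can therefore contain genes and joins absent from the winner, even when the scores are nearly equal.

**2. How can you tell whether they are complementary?**
Score both with identical BUSCO settings and compare the tables gene by gene. The most you can expect to gain is roughly the count complete only in the loser divided by the count searched. Also align the assemblies to find bridged breaks.

**3. How do you make and judge the merge?**
Give quickmerge the more complete assembly as query, starting with `-ml 10000` and `-l` near the other's N50. At matched polishing, require better completeness and contiguity, little extra duplication and a credible size. The approach has had little testing, so compare it with another assembler, such as Flye.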